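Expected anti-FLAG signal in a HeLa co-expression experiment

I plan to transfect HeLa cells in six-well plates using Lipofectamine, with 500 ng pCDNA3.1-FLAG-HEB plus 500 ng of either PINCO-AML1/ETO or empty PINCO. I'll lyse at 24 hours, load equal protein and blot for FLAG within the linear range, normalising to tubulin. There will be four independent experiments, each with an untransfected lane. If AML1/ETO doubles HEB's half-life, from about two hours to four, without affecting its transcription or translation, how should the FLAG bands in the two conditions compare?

I'll start with the balance between synthesis and loss. At steady state, the amount of HEB is its synthesis rate divided by its decay constant, so doubling the half-life with unchanged synthesis doubles the amount.

Is 24 hours long enough to get there? If expression starts about six hours after transfection, I have 18 hours of accumulation, or nine half-lives in the control and four and a half with AML1/ETO. With constant synthesis, the control is essentially at its plateau and the stabilised protein is at about 96% of its own, giving a ratio near 1.9. If synthesis is still climbing throughout, the longer-lived protein lags further and I get roughly 1.65. Dilution by cell growth trims the ratio slightly too. These effects soften the doubling but come nowhere near erasing it.

I also wonder whether the two mixtures could deliver different amounts of HEB plasmid, since tubulin comes from all the cells and cannot correct for transfection efficiency. To hide or mimic this effect, delivery would have to differ consistently by nearly twofold. Both mixtures contain the same 500 ng of HEB plasmid, the same total DNA and the same partner backbone, so lipid complex formation and promoter competition should be similar. The insert makes one plasmid somewhat larger, but I would expect only a modest effect on delivery of its companion. With comparably clean DNA preparations, a bias of that size is unlikely.

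I therefore expect the FLAG-HEB band to run at the same position in both conditions and to be nearly twice as strong with AML1/ETO, roughly 1.6 to 1.9 times the empty-PINCO signal after normalising to tubulin. The untransfected lane should have no corresponding band.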